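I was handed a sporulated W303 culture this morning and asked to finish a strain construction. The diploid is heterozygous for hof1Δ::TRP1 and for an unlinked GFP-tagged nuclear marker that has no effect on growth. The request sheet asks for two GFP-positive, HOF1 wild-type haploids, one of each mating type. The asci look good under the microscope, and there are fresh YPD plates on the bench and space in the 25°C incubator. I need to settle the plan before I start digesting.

Seeing hof1Δ in W303 makes me think about the plates, because those spores die on YPD at 25°C, though most grow on synthetic complete glucose medium. If I needed the deletion, I would germinate and keep it on synthetic agar. However, the sheet asks only for HOF1 segregants, which grow perfectly well on rich medium, so losing their mutant sisters costs me nothing. I will use the YPD, expect about two colonies per tetrad, confirm that my picks are Trp−, and check their fluorescence and mating type.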